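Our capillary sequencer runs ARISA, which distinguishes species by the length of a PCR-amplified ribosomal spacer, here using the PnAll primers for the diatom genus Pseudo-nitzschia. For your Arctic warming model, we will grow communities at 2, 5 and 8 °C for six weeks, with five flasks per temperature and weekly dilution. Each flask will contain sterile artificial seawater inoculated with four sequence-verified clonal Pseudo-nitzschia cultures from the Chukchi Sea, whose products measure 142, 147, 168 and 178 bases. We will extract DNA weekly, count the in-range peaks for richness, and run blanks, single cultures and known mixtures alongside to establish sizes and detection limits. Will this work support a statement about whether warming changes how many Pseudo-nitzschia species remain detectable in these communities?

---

Peak counts equal species counts only if each species gives its own resolvable product. In natural samples, different species can share a spacer length, but these flasks hold just four known clones in sterile medium. The closest products, at 142 and 147 bases, are five bases apart, while capillary electrophoresis resolves about one base in this range. Merged peaks are therefore very unlikely, and the single cultures will reveal any offset between apparent and true size.

One clone could still give extra peaks through variation among its ribosomal copies or through PCR artifacts. Those would also appear in the single cultures and known mixtures, where they can be assigned to their source. Six weeks is very unlikely to let a new length variant spread through a repeated gene array, and the blanks cover reagent contamination.

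Unequal copy number and amplification efficiency could hide a rare species behind a dominant one. That would undermine a claim about cell abundance or extinction, but the claim here concerns detectability, and the known mixtures establish its limit. The products also differ by at most 36 bases, leaving little room for length bias. In the other direction, DNA from dead cells could prolong a signal, but weekly dilution and degradation steadily remove it, so it should at most delay a recorded loss.

Richness can take only a few values, so the measure is coarse. Even so, five independent flasks per temperature can reveal a consistent loss: complete separation between two groups of five has a two-sided chance probability of 2 in 252. If all four species persist everywhere, that is also a valid answer for this period and temperature range.

Yes, the work can, with high confidence, support a statement about whether warming changes the number of species that remain detectable in these four-species communities. Go ahead as planned.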